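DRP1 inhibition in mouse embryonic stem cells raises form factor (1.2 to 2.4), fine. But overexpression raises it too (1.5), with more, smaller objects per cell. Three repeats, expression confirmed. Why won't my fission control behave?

Your control is probably working, since more, smaller objects is what fission should produce. The trouble is that mouse ES cell mitochondria start out nearly round. At 1.2, against a minimum of 1.0, almost any deformation raises form factor, so both elongation and fission can push it up.

I would consider these explanations for the rise:

1. Dividing mitochondria are budding or constricting. A circle with a small bud can score about 1.5, just like a short rod, and confocal imaging can hide the neck.

2. The fragments are too small to measure reliably. When an object is only a few pixels across, a ragged edge distorts its perimeter, which form factor then squares. Image at about 60 to 80 nm per pixel with good signal, and apply one minimum size for shape measurements across all groups.

3. Neighbouring fragments are being merged. ES cells have little cytoplasm, and a few lumpy clusters can raise the mean even as the count increases. Use deconvolved z-stacks at about 0.2 µm steps, segment in 3D, and take the median per cell.

4. The pieces really are less round. Plump globules replaced by short, thin rods would score higher despite being smaller. In that case, report length and width separately.

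The quickest test uses your existing data. Plot form factor against area for each object, then overlay the highest scorers' masks on the raw images. Buds or dumbbells suggest the first cause, tiny ragged specks the second, beaded clumps the third, and clean rods the fourth.

For the figure, I would use object count per total mitochondrial area and median object size, with your three repeats as the n. Check that total mitochondrial area per cell is roughly preserved, because a large drop suggests mitophagy or lost signal. If you use a potential-dependent dye, confirm with TOM20, since patchy staining can mimic fragmentation.

Confirm size independently, ideally by EM at the same time point, where smaller profiles would support fragmentation. If it remains ambiguous, photoactivate matrix-targeted GFP to test connectivity, or use super-resolution imaging. To show that your pipeline can detect a fall in form factor, treat tubular cells such as MEFs with 10 µM FCCP for 30 to 60 minutes.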